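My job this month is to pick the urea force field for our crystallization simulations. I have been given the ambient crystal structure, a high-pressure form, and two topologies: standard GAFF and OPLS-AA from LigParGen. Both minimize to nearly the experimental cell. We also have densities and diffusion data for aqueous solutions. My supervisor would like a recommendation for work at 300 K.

I really need a third candidate, tabulated OPLS-AA. The server's version has its own calculated charges and amounts to another force field. I expect it to collapse into a dense amorphous solid, a much worse failure than GAFF's slight preference for a high-pressure polymorph. I'll line up the charges first, remembering that their excess strength is a likely explanation rather than a demonstrated one.

The minimizations cannot settle this because they leave out thermal motion. All three models get a 125-cell periodic box, five cells each way, and at least 10 ns at 300 K and 1 bar with independently adjusting axes. I'll look directly for lost order and arrested translation and rotation. Modest excess density alone won't worry me.

Only for intact crystals will I calculate E(crystal)/N − E(isolated molecule), using mean potential energies and N molecules. Amorphous urea can land misleadingly close to the sublimation enthalpy.

Then I'll check for trapping with warmer runs and the high-pressure form. My recommendation must preserve the ambient packing and give reasonable solution density, structure and diffusion through supersaturation, with the water model unchanged.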